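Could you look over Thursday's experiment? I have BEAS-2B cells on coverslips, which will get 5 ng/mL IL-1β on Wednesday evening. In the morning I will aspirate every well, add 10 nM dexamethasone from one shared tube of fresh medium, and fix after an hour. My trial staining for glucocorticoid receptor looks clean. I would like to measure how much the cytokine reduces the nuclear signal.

Split that tube and add 5 ng/mL IL-1β to one half. Give each half to both pretreated and untreated coverslips, making four arms. Your current plan withdraws the cytokine, and inhibition appears to require its presence both beforehand and during the steroid hour. Even an overnight effect can be lost that quickly. Expect nuclear receptor to fall by roughly 30% with continuous exposure and to change little with either phase alone. This estimate comes from a single lung line, so let your continuous arm show whether your cells respond.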